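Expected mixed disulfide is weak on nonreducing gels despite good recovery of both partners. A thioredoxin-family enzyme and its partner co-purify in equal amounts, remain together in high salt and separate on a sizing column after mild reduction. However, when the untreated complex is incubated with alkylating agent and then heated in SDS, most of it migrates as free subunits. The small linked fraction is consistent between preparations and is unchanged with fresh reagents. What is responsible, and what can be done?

Most likely the complex is disulfide linked but rearranges during denaturation. A buried free cysteine, often the enzyme's resolving cysteine, escapes alkylation in the folded complex, then attacks the mixed disulfide as SDS loosens the structure. More reagent or time is unlikely to help, so treat the linked fraction as a lower bound.

1. Quench with ice-cold 10 to 20% TCA, which unfolds the proteins while keeping thiols unreactive. Pellet and wash with cold acetone.
2. Dissolve directly in 2% SDS, 100 mM phosphate, pH 6.8, containing 40 mM NEM. Check the pH and leave for 30 minutes at room temperature.
3. Run unheated beside your usual preparation and a reduced control. A stronger linked band confirms loss during handling.

If nothing changes, try intact LC-MS after acidification. Mostly free subunits could mean incomplete trapping or a noncovalent complex that depends on an intramolecular disulfide. To check, mutate each resolving cysteine (the second in CXXC) separately to alanine. A much stronger band at the original linked position implicates that cysteine, although the mutation can also stabilize a transient bond.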